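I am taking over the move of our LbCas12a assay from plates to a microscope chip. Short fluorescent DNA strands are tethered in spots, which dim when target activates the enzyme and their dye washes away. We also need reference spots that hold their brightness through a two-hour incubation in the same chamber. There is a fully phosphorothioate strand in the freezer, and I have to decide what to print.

Activated LbCas12a cuts even fully phosphorothioate or 2′-O-methyl strands, so such reference spots could fade and make me underestimate cleavage. I will print a strand with locked nucleic acid at every position, since partial substitution only slows or steers cutting.

Results vary among labs, and tethering may matter, so I will compare chips with and without target for over two hours. Reference brightness must match within noise while DNA spots fade with target. I will also digest the free strand and require a denaturing gel to show no fragments.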